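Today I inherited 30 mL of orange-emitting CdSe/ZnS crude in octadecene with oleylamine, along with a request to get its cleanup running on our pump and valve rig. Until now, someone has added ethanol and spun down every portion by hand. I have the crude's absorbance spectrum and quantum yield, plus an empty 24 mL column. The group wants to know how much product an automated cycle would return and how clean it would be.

My first thought is to pack beads and keep the ethanol. But ethanol makes agglomerates that will not adhere by themselves, and it leaves less oil on the packing. I need that oil, because its film holds the dots. Methanol preserves it as a second liquid phase, so methanol is my loading solvent.

I'll shake crude, methanol and nonporous octadecyl-silanized glass beads of 70–110 μm under ultraviolet light, looking for glowing coated beads. Then I'll pack the column and find VE, the volume carrying out 99.5% of a dye pulse's integrated signal.

After conditioning with methanol, I'll feed 2 mL of crude alongside methanol at no more than 10 mL/min, keeping the last quarter of the bed dark. About 2 VE of methanol follows. Only then does ethanol go in, for about 0.5 VE, or less if orange light reaches the outlet. Hexane releases the product.

Recovery is dilution-corrected first-exciton absorbance times volume, product over feed. Roughly 80% seems reasonable, with purity like one precipitation, but the evidence is thin. I'll run repeats and check ligands by gas chromatography.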